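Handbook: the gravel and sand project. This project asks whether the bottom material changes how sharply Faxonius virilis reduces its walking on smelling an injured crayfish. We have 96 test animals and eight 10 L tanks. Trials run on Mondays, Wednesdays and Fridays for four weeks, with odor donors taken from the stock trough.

Four weeks fits within frozen rinse's known useful life, so daily killing is unnecessary.

1. Pool filtered wound rinse from three donors of both sexes, 100 mL each, so donors never change with date.
2. Immediately freeze fifteen 20 mL portions at −20°C, because unfrozen cue reportedly fades within hours.
3. Each testing day, bring one thawed portion to 200 mL, which remains amply strong. Give 20 mL per tank within 3.5 hours.
4. Verify activity against water initially and throughout, since success varies between laboratories.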